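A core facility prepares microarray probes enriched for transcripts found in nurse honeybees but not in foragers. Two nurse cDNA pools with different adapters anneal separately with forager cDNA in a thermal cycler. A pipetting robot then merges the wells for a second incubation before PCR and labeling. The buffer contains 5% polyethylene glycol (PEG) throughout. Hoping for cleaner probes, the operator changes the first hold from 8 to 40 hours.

Question 1: What could this edit do?

It could eliminate the probe. Beyond roughly 18 hours, annealing nearly stalls, so merging may produce too few two-adapter duplexes for PCR.

Question 2: What else should the robot do?

It should add 2.5 µl of 55% PEG per 10 µl merged, without denaturation, before 24 hours at 68 °C. Reaching 15% restarts annealing, letting the longer subtraction pay off.

Question 3: Is that time limit universal?

No, the evidence is limited. Try several holds at both PEG levels, checking amplification before enrichment.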